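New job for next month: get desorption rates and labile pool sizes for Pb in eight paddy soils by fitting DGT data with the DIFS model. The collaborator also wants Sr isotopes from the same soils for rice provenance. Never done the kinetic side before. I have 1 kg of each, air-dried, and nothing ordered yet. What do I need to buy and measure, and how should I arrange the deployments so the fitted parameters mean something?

I'd run a Chelex DGT time series for Pb, and measure Sr isotopes separately on 1 M ammonium nitrate extracts, since Chelex holds Sr poorly. TK100 samplers also suit Sr isotopes, but keep them out of the Pb series, as they release protons that can free sorbed Pb and inflate the fitted resupply.

1. Order about 110 Chelex soil samplers with 0.78 mm gels, including blanks, plus porewater filters, ultrapure reagents and Sr resin. Book the isotope analysis now.
2. Sieve to 2 mm, reserve 150 g, and incubate the rest flooded for three to four weeks, because rewetting disturbs Pb. Use aerated paste if drained conditions matter more.
3. Deploy duplicates in separate 50 g pots for 4, 8, 24, 48, 96 and 168 hours at constant temperature, deoxygenating samplers for flooded soil. Early times constrain the rate, and late ones the pool.
4. Measure porewater Pb at the start and end (under nitrogen if flooded), pH, redox, dissolved organic carbon, porosity and soil-to-water ratio.
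5. Measure labile Pb independently, ideally by isotope dilution, to fix Kd, then fit the response time. Fitting both often gives ambiguous answers.

Pilot one soil first.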